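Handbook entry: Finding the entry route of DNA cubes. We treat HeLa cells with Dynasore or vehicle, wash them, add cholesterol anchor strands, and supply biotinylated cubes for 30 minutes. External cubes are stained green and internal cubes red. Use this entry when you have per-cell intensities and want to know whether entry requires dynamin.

1. Expect both colours to dim, because inhibitor pretreatment can reduce attachment even through cholesterol anchors.
2. Subtract background and calculate treated/vehicle separately for surface (S) and internal (I) signals, because different dyes are not comparable.
3. Suspect impaired entry only when I is well below S. Lost binding could explain similar falls.
4. Titrate cubes on vehicle-treated cells and plot internal against surface signal, because uptake need not be proportional to binding. Dynasore wells below this curve support impaired entry.
5. Measure S every run, because evidence for binding loss is limited.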